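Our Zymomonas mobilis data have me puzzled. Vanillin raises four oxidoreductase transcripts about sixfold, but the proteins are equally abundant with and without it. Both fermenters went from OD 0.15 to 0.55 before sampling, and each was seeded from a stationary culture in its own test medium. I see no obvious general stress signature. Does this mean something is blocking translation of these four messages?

Check first whether your control was already loaded with these proteins. During stationary phase, the vanillin seed may have cleared its aldehyde and relaxed, while the plain seed accumulated metabolites, such as acetaldehyde, that could induce the same genes more strongly. Transcripts would reset quickly after transfer, but the proteins would remain. Neither your matched seeds nor the missing stress signature excludes that.

Measure all four proteins in each seed, relative to steadily growing controls, calling the treated level T and the untreated level C. About 27% of your harvested biomass was inherited, so stable proteins with constant sixfold transcript induction should show a ratio of (0.27T + 0.73 × 6) / (0.27C + 0.73). A C near 15 with T near 1 would erase the difference.

This remains a hypothesis, so resample after roughly eight exponential doublings with vanillin maintained, and see whether the protein ratios climb. Suspect post-transcriptional regulation if they don't, if the proteins are short-lived, or if the seeds cannot explain the gap. Meanwhile, report the mismatch, the 1.9 doublings and possible carryover.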